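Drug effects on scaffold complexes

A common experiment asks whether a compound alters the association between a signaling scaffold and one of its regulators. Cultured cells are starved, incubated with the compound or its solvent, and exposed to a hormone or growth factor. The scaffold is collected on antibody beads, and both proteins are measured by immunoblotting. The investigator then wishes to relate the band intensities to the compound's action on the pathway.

Stimulated samples alone are ambiguous, because the stimulus may itself separate the partners. A compound that prevents separation then yields more complex than solvent does. Calmodulin leaves KSR1 within about a minute of EGF addition, whereas CGS9343B holds binding near its unchanged resting level. Rebinding in the lysate need not erase such differences.

1. Choose a buffer that preserves the interaction. For calmodulin, compare 1 mM calcium with 1 mM EGTA.
2. Establish the effect of the stimulus alone, sampling at 0, 1, 5 and 10 minutes.
3. At a time when the change is complete, test solvent and compound with and without stimulus, in at least three independent experiments.
4. Express regulator relative to precipitated scaffold, setting resting solvent to 1. Subtract resting from stimulated values. About −1 indicates full release, and about 0 with compound indicates that release was prevented.
5. Verify viability, protein abundance, other partners and receptor activation.
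6. Measure signaling by compartment, since retained complex can accompany reduced activity at the membrane.

Retention does not establish direct stabilization. Evidence for the KSR1 example is narrow, so use an unrelated inhibitor and endogenous protein before generalizing.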